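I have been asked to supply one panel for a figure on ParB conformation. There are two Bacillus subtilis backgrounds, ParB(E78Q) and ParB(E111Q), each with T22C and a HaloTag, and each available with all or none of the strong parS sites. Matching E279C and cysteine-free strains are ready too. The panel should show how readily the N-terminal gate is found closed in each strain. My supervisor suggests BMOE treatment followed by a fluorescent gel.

My first thought is that this assay can go wrong in cells. That happens when someone reads dimer fraction as the amount of ParB on the chromosome. Wild-type protein can be concentrated at parS with its gate apparently open, while these mutants can close away from DNA. However, my panel is about the gate. A closed clamp belongs in my count wherever it sits, so the suggested assay fits and I will go ahead.

1. I will grow all strains in the same medium to the same density, with independent cultures for replication.
2. I will chill and wash the cells, then treat them with 0.5 mM BMOE for 15 minutes on ice. An untreated portion will show any dimer that forms without reagent.
3. I will quench with a thiol before lysis so that cross-linking cannot continue in the extract.
4. I will label the HaloTag with fluorescent ligand, run SDS-PAGE and scan below saturation.
5. After subtracting gel background, I will add all the dimer bands and divide by the total ParB signal in that lane. Any internally cross-linked protein counts as monomer.
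6. I will check the E279C lanes. That C-terminal reporter should cross-link whether the gate is open or closed, so it tells me whether a weak T22C band could be failed chemistry. The cysteine-free lanes will reveal unrelated bands.
7. I will compare the two alleles, and then compare each with and without the strong sites, showing every replicate.

I expect substantial dimer from both mutants because they cannot hydrolyse CTP normally. If much of it remains without parS, that is a valid finding about closure and needs no correction.

Cross-linking is not perfectly efficient, so I will label the axis "cross-linked fraction" and describe it as a comparative measure of gate closure. That gives my supervisor the requested panel.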